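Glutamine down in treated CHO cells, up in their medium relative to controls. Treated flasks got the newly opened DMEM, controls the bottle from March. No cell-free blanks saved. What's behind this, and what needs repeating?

The medium difference is most likely the bottles. Free glutamine breaks down to pyroglutamate and ammonia over weeks to months in the fridge, and faster with repeated warming, so your controls probably started with less. That doesn't readily explain lower glutamine inside the treated cells, which could reflect reduced uptake, fewer cells or adaptation to different media. Because bottle and treatment are completely confounded, the whole comparison needs repeating.

1. Check both labels and any supplements. Alanyl-glutamine (GlutaMAX) is stable, but a formulation mismatch could also explain the result.
2. If either bottle remains, measure glutamine and ammonia now. Less glutamine and more ammonia in the March bottle supports degradation, though it can't correct the old data.
3. Repeat with one batch of glutamine-free DMEM, freshly supplemented to your usual concentration (typically 4 mM), split between vehicle and treatment. Use at least three independent cultures.
4. Save time-zero medium and incubate cell-free blanks, with and without compound, alongside the flasks.
5. Calculate consumption against those blanks, normalized to viable cell number over time, since slower growth alone leaves more glutamine behind. Normalize pellets too, and keep washes brief and identical.

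If the pattern disappears, blame the medium. If it persists per cell, reduced uptake becomes the best bet, and a few minutes' pulse with labeled glutamine will test it.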